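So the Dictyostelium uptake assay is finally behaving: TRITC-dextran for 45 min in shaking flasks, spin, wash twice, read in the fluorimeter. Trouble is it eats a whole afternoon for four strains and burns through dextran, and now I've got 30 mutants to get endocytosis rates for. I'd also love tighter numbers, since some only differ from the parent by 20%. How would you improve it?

I'd move to 96-well plates and flow cytometry. Each well needs very little dextran, and reading thousands of individual cells removes the error from counting and pellet losses.

Seed about 10,000 cells per well in 50 µL HL5, in triplicate, and leave overnight. Add TRITC-dextran to 0.5 mg/mL for 45 minutes at 22°C. Flick out, rinse by dunking in ice-cold KK2, then add cold KK2 with 5 mM sodium azide to detach cells and stop exocytosis. Read median fluorescence, ideally with 561 nm excitation.

To resolve 20%, put the parent and zero-time blanks on every plate, match growth histories, and repeat on three or four days. Confirm hits with a time course, checking cell size too.

For poorly adherent mutants, or without a cytometer, shake small volumes in deep-well blocks, wash by spinning, and normalize lysate fluorescence to protein.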